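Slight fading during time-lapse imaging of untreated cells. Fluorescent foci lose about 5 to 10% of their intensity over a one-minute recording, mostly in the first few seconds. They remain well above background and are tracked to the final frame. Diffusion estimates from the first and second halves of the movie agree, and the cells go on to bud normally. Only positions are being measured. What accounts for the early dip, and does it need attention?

The early dip is almost certainly ordinary photobleaching, and it needs no attention. A quick drop followed by a slower decline is common with fluorescent proteins, because some molecules switch into a reversible dark state when the light first comes on, while permanent bleaching accumulates more gradually. Fast-bleaching cellular autofluorescence or a lamp settling after switch-on can also contribute a little.

Your observations already cover the ways fading could affect a position measurement:

1. The foci are tracked to the last frame, so you aren't losing dim ones and biasing the sample.
2. Diffusion estimates agree between the two halves, so neither reduced localization precision nor light exposure is measurably changing the result.
3. The cells bud normally afterward, which argues against meaningful phototoxicity.

Keep your current settings and analyze the whole movie. There is no need to discard the first frames or apply bleach correction, which rescales intensities without improving the positions. Finding fields and focusing in transmitted light will save some signal if you don't already do that.

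It would only be worth revisiting if you start measuring intensities, or if longer movies or a dimmer strain cause tracks to drop out. In that case, lower the excitation or take fewer frames, and repeat your comparison of the two halves.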